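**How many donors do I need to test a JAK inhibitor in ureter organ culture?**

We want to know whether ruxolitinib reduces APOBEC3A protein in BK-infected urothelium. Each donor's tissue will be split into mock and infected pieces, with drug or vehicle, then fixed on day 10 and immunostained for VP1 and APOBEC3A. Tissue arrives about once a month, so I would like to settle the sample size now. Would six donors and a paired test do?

**Best answer:** Change the endpoint first. On day 10, your vehicle arm will probably have almost no APOBEC3A to inhibit, however many donors you collect. Even a fortnight can yield extensive VP1 without it. Induction accompanies late extrusion of infected cells, mainly in their VP1-negative neighbours.

Fix all arms near day 21 and score those neighbours separately. As that date has only slender support, pilot it, confirming extrusion and staining above mock in infected vehicle pieces. Then estimate your sample size from the variability of the paired drug-versus-vehicle differences.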